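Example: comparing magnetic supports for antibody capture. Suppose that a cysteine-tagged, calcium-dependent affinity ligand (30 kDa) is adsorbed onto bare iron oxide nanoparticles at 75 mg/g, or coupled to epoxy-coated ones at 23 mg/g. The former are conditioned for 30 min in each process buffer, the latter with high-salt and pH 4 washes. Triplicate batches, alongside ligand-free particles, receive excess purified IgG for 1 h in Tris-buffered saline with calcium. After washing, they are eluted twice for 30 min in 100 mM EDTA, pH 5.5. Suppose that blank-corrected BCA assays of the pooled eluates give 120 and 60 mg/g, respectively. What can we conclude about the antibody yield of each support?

The ligand on the bare particles is only adsorbed, and EDTA competes for iron oxide surfaces. Any ligand released would count as antibody in a BCA assay, and ligand-free blanks would not correct for it.

To erase the 60 mg/g difference, however, about 80% of the original ligand would have to appear in the eluates, after surviving conditioning in that same buffer and all the washes. That is implausible, because easily released ligand leaves during conditioning. Any capacity lost that way is already reflected in the result. A further loss of, say, 10% would add only about 8 mg/g.

Provided the eluates were diluted or exchanged to bring EDTA within the assay's tolerance, we can conclude that the bare support yields roughly twice as much antibody per gram, about 120 against 60 mg/g. Its advantage comes from carrying more ligand: using the nominal loadings and 150 kDa for IgG, it delivers about 0.3 antibodies per ligand, against 0.5 for the epoxy support. These figures describe first-cycle yield, while purity and reuse are separate measurements.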